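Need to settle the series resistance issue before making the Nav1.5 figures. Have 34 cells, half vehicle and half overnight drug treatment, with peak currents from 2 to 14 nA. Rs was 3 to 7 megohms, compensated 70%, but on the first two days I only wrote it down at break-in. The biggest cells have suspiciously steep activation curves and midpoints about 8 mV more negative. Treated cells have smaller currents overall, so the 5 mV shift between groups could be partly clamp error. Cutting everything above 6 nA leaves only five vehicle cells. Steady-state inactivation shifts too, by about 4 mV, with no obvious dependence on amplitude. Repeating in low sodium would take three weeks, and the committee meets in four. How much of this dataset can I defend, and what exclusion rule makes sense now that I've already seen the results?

You can probably defend the inactivation shift and the smaller currents, but not yet the activation shift. At 5 megohms and 70% compensation, 14 nA gives a 21 mV error, and even 6 nA gives 9 mV. A 3 nA difference between groups could explain most of your effect.

Exclude on estimated voltage error, meaning peak current times uncompensated Rs. I'd use the conventional 5 mV limit, fix it before reanalysing, apply it blind to treatment, and state that it was post hoc. Few vehicle cells will survive, so show all cells and a 10 mV limit alongside. Flag the cells with only break-in Rs and check the result without them, unless saved capacitance transients let you recover it.

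Then plot each midpoint against estimated error and compare groups where they overlap. Inactivation is less vulnerable because little current flows at the end of the prepulse, and its independence of amplitude supports that. Poor clamp also tends to understate the difference in current size.

I'd make the figures now with activation labelled preliminary, and start a focused low-sodium repeat, aiming for six to eight cells per group below 2 nA. About 20 mM sodium with NMDG replacement and 80% compensation is a good start. Interleave the groups, so even a partial set is useful at the meeting.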